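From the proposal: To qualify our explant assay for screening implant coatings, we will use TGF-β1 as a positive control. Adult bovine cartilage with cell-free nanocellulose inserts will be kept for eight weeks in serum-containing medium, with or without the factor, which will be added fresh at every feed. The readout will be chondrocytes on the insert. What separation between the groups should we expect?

Colleague's comments: One might fear that the factor will decay over so long a culture, but regular replenishment answers that.

I am less comfortable with reading one property from an outcome that several can change. A group that is low in an unmeasured contributor will seem deficient in whatever the assay is named for. Yeast mutants that gain little volume before committing to division, for instance, look as though they commit early, when they may just grow slowly for the usual time.

The unmeasured contributor in your assay is probably matrix breakdown. Chondrocytes seem to reach an insert mainly by escaping from the articular surface as it wears away. Since TGF-β1 can slow that wear, your positive control may fall below the untreated group. You could then declare the factor inactive, or tune the assay until it rewards damaged cartilage. There is no dependable effect size, and other groups' findings are mixed, so establish the direction locally.

Please add an erosion grade to every section that you count. Cut vertically through the articular surface and score it blind, from 0 when smooth to 3 when wholly lost. Include fresh explants, an intermediate harvest and several animals, and plot erosion and colonisation by treatment and time. If the effect operates, both should climb in untreated tissue and stay lower with TGF-β1. Write your acceptance criteria only after seeing the two measures side by side.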